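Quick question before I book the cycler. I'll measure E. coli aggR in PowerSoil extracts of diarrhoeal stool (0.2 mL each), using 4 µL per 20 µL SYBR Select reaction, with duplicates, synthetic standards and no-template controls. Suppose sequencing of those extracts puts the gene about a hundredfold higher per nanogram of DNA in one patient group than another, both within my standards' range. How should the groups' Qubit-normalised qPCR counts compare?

I'm comparing two measurements of nearly the same quantity. SYBR threshold cycles reflect amplifiable aggR copies, and Qubit measures total double-stranded DNA, including human DNA. Since the sequencing result is also per nanogram of those same extracts, differences in stool water or host content are already included.

Could carried-over bile salts or polysaccharides hide the gap? Extract makes up a fifth of the reaction, so some inhibition is possible, and clean standards wouldn't reveal it. But a hundredfold is about 6.6 cycles, and erasing that would require a delay of that size specifically in the high group. PowerSoil is designed to remove inhibitors, so I'd expect any residual effect to be much smaller. A tenfold dilution of a few extracts, which should add about 3.3 cycles, would check it.

I also wonder whether nonspecific product could inflate the low group, since SYBR detects any duplex. With both groups inside the standard range, true target should dominate, and melt curves should expose an exception.

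I'd book the cycler and expect roughly a hundredfold more aggR copies per nanogram in the same group that sequencing put higher, or about six to seven cycles earlier at equal DNA input.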